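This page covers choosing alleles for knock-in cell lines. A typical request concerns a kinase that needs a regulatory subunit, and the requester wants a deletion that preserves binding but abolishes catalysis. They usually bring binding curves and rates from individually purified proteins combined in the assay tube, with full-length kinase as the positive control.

1. Co-express each candidate and full-length kinase with the subunit before editing cells. A deletion may need the subunit as a chaperone during synthesis, which binding curves and full-length controls cannot reveal.
2. Gel filter the complexes, because aggregates distort rates.
3. Assay co-expressed and mixed preparations at equal kinase concentration with saturating subunit, normalizing to full length prepared likewise. Rescue is sparsely documented, so test every candidate.
4. Reject deletions that work after co-expression, since they could also work in cells. Keep those forming soluble, unaggregated complexes that are inactive both ways.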